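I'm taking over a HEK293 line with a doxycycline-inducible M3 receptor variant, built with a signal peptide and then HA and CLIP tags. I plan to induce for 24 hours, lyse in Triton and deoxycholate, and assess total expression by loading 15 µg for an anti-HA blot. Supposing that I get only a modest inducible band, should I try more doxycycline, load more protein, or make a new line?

All three options assume that one binding site speaks for the protein at every stage of processing. Yet when a probe fails on one version of its target, abundant material looks scarce. In one inherited prion disease, oligothiophene dyes can miss real amyloid cores, perhaps because the filaments fold differently. Another dye, thioflavin S, shows that they are there.

My modest band could likewise be just the immature receptor, with the bulk sitting undetected higher up the lane. Loading more would strengthen the wrong band, and I might throw away a perfectly good line.

With this construct, anti-HA can fail to detect the main, mature N-glycosylated form even after denaturation. Nobody knows why, so stripping off the glycans might not help. My next move will be to blot the same lysate with anti-SNAP/CLIP, beside parental cells and cells kept in about 6 µM tunicamycin throughout induction. I'll look for a band near 110 kDa that the drug replaces with a faster one, and judge expression from the two bands summed and normalised for loading.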